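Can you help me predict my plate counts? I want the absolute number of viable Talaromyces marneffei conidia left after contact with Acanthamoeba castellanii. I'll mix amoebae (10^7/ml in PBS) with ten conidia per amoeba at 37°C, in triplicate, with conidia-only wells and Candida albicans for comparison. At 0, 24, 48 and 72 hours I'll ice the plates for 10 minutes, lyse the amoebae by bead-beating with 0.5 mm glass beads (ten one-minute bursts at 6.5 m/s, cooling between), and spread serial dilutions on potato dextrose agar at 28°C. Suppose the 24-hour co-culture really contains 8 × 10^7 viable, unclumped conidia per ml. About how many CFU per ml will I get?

You will probably get far fewer than 8 × 10^7 CFU per ml. As a rough estimate, expect a tenfold or greater loss, although the actual figure cannot be predicted without measuring recovery.

Each viable, unclumped conidium should give about one colony, provided it survives the step that bursts the amoebae. Gentle shear, such as passage through a needle, would be little concern because it tears amoebae while sparing walled fungal cells. Your treatment is much harsher. Ten minutes in total at 6.5 m/s with 0.5 mm glass beads is the kind of protocol used to break fungi open for DNA or protein extraction. Cooling limits heat damage but does nothing to prevent the walls from cracking.

The conidia-only wells will not rescue an absolute count, because they will suffer losses too. Nor can you assume a common correction factor, since ingested, swollen and dormant conidia may break at different rates, as may Candida. You would be understating survival and could mistake processing losses for killing by the amoebae.

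Replace the beads with several passages through a 26 or 27 gauge needle, and check under the microscope that the amoebae have burst. Plate a known conidial suspension before and after that treatment to confirm recovery. With gentle lysis you should approach 8 × 10^7 CFU per ml, which is about 80 colonies from 100 µl of a 10^-5 dilution.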